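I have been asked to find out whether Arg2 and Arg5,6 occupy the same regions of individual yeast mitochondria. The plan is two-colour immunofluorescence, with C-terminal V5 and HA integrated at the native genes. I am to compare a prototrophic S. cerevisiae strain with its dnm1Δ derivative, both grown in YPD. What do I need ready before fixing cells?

I would normally keep the tags in separate strains, but overlap within one mitochondrion requires both together. Could I just confirm that each single-tagged strain grows? No, because this pair is known to make one prototrophic background dependent on arginine while each tag alone looks fine. In YPD I would never notice, and I might present an auxotroph's staining as normal.

Nor can the parent answer for dnm1Δ. Deleting a different gene, SAM5, makes this pair tolerable, while tagged Arg7 plus tagged Arg5,6 fails in that mutant. Genotype clearly matters.

That means five strains per genotype: untagged, V5 only, HA only, and two independent, verified doubles. I will wash them, set them to OD600 0.5, and spot 3 μL of tenfold dilutions on minimal plates with and without 1 mM arginine.

If either double trails the controls without arginine, I will try changing one tag. I cannot count on that working, so the replacement goes through the same plates. I will fix cells only once both doubles pass in each genotype.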